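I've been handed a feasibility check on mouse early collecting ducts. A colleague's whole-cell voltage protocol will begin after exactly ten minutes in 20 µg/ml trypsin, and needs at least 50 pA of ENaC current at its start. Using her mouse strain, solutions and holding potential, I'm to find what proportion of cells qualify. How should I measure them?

A stimulus followed by a long delay makes me pause, because an effect can swell and ebb before the measurement. That misleads whenever the remainder is taken for the full response. Here the current usually peaks within 3–5 minutes and then slips, probably as channels degrade, and this segment runs up by itself too. To measure activation, I'd cycle amiloride, normalise +3 minutes to −1 minute, and subtract the mean mock ratio.

But the remainder is exactly what she needs. A cell below 50 pA at ten minutes fails however high it went earlier, and current gained through run-up counts like any other. Knowing the peak couldn't change one verdict.

I'll take an ordinary endpoint reading at ten minutes, apply 4 µM amiloride, and count the cells in which it blocks at least 50 pA.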